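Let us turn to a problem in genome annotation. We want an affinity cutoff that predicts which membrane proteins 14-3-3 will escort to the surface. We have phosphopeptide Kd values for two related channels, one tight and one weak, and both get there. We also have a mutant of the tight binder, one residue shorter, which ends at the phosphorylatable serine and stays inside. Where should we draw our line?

Notice that the serine survives, but it has lost a neighbour that the kinase also uses. This mutant may be stranded partly because it is underphosphorylated. You therefore cannot assume it binds worst and draw your line beyond the weak channel. Take its parent's Kd and multiply by about 3 to 25. It may well beat the weak channel that works! That factor is a guess from very few tails, so titrate the phosphopeptide, and check phosphorylation separately with a brief kinase reaction. If that ranking holds, no affinity cutoff can sort these three.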